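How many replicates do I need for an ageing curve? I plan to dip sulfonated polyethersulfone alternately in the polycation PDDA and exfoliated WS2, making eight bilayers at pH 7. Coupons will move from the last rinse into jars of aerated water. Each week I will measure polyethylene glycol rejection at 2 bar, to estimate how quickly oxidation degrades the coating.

Best answer: Your curve assumes that a newly attached layer remains there while it soaks. When weakly held material leaves a surface, its absence is easily mistaken for destruction. Immune cells clinging to the cavity walls of embryonic mouse brains come away during preparation and staining, so counts fall short of what was there in life.

If your WS2 lifts similarly, rejection will drop and you will overestimate oxidation. More replicates would only make the wrong rate more precise.

Never-dried, dip-assembled MoS2 can peel from polysulfone/sulfonated polysulfone in water, and partial drying prevents visible loss. For your materials this is only a suspicion, so run a pilot. Dry some coupons at 60 °C for 10 minutes, avoiding full dehydration, and soak them beside undried ones. Look for floating film and compare rejection before and after. Measure permeability too, including dried and undried bare supports. Adopt the mildest treatment that keeps the film on, then choose your replicate number from the scatter among those coupons.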